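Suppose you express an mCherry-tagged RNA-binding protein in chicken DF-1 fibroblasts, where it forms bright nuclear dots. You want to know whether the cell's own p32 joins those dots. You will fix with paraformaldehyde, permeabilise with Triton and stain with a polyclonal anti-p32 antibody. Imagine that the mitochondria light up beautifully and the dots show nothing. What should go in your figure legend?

You can't write "absent" yet. There is a polyclonal p32 antibody that stains overexpressed, truncated GFP-p32 in the cytoplasm and nucleoplasm of chicken cells, yet misses nuclear puncta you can plainly see by GFP. Nobody knows why, or whether endogenous p32 enters such puncta. So those lovely mitochondria tell you nothing about detection in your dots. Nor would staining the RNA-binding protein, which tests a different antibody.

Give your own antibody dots known to contain its target. Full-length p32 should head for mitochondria, so put GFP on the N terminus of chicken residues 76–278, and co-express your mCherry protein. Stain exactly as before, with a far-red secondary. Check that the diffuse fusion stains. Then find the red dots that are also green, and ask whether far-red is enriched there. Remember that you are testing detection, and green dots don't prove endogenous recruitment.

If far-red follows green, write "no detectable enrichment". If green never enters your dots, the antibody is unvalidated there. If green dots go unstained, write "endogenous recruitment undetermined".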